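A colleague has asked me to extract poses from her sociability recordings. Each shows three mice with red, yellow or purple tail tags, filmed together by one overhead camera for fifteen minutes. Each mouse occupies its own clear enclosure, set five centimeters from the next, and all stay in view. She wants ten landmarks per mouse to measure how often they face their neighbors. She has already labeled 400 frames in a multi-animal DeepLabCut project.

Is there any reason to rebuild her project? Multi-animal mode loses keypoints when bodies overlap and it cannot sort out which points belong together. For tagged mice in that situation, I would use a single-animal project with separately named parts for each individual. These mice have their own enclosures, however, so they never touch or overlap from above. Assembly and tracking should be straightforward, and converting would gain little. I'll train her multi-animal project as it stands, check it against held-out frames, and calculate the head directions.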